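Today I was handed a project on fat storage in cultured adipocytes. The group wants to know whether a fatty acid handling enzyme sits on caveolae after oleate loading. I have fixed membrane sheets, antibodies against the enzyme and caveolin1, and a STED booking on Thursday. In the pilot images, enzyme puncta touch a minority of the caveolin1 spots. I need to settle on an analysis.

Normally I would compare overlap with shuffled positions, but shuffling forgets that caveolae often neighbor clathrin. An enzyme on clathrin rims could pass that test, and a membrane control too, touching a fifth of caveolae just as a real partner might.

So I'll add clathrin as a third color on the same sheets and score caveolae singly, counting enzyme within 75 nm of each center. I'll believe the localization if caveolae over 100–150 nm from clathrin still beat chance and a parallel dynamin2 reference. That distance is only reasoned, so I'll try others.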